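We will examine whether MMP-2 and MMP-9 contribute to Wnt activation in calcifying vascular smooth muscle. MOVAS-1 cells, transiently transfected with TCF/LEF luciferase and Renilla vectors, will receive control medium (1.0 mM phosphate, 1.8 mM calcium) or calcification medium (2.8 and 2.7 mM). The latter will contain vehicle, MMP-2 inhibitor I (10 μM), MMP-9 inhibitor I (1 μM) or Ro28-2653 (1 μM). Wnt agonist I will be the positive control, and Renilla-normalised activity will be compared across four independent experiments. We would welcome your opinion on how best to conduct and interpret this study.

Let's imagine that the agonist works, calcification medium raises the reporter, the inhibitors lower it, and our conclusion is still wrong. Which step did we fail to see?

One candidate is that the compounds suppress Wnt signalling or luciferase directly, since our positive control never meets an inhibitor. To explain the whole result, though, a lipid hydroxamate, a different hydroxamate scaffold and a pyrimidinetrione would all need a similar off-target effect at these doses, while sparing Renilla. That is conceivable for one compound, particularly at 10 μM, but unlikely for all three. Their shared inhibition of metalloproteinases is the simpler explanation.

Next, we could be misled by the denominator. High calcium and phosphate can precipitate and injure cells, and a selective fall in Renilla would look like activation. To fake a doubling, Renilla would have to halve relative to firefly. Ordinary cell loss lowers both, so this is unlikely in healthy cultures, and the raw counts will help us spot it.

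Finally, we could overread selectivity. At 1 μM, the MMP-9 inhibitor can reach other MMPs, including MMP-13, and Ro28-2653 also inhibits MT1-MMP. That limits how firmly we can name the enzyme, while leaving the test of MMP involvement intact.

We can therefore run the study essentially as planned. We should match vehicle, add inhibitors with the calcification medium, read within roughly 24 to 72 hours of transfection, and inspect both luciferase signals and cell health. Inhibitor wells in control medium and with the agonist are an inexpensive way to confirm specificity. If calcification medium raises the reporter and all three compounds blunt that rise, we conclude that MMP activity, most likely including the gelatinases, contributes to Wnt activation, directly or through reduced mineralisation. If only one works, we hold back, and we use knockdown before assigning separate roles to MMP-2 and MMP-9.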